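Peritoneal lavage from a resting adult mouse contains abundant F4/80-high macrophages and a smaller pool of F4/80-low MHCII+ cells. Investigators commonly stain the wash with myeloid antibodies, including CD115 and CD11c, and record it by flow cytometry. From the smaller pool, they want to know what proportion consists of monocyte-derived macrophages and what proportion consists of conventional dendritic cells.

A quick answer equating CD115 with macrophages overstates their share and understates the dendritic share equally. The reason is that both monocytes and, apparently, Flt3L-dependent dendritic precursors give rise to CD115+ CD11c+ cells.

Write the pool as fractions: m carries only CD115 and is macrophage, c carries only CD11c and is dendritic, and d carries both. Any remainder stays unassigned. Two lineages contribute to d, so dividing it takes another measurement. CD64 cannot supply this, and CD206 is only partially informative. RELMα can, because it identifies the CCR2-dependent members.

Label surface antigens in the cold, then fix and permeabilize for RELMα staining. Using an equally processed fluorescence-minus-one sample, find the positive proportion p among each mouse's double positives. The macrophage share is then m + pd, and the dendritic share is c + (1 − p)d. Subtracting the corrected macrophage share from the quick answer, m + d, gives the error, (1 − p)d.

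Maturing monocytes may still lack RELMα, so check the negatives for Ly6C. The evidence is slim and confined to steady state, so confirm CCR2 or Flt3L dependence elsewhere.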